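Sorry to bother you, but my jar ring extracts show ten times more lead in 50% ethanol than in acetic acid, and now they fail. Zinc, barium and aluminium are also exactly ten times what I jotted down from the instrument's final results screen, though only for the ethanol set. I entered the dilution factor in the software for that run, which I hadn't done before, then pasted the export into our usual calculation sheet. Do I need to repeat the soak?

No, you almost certainly don't need to repeat it. It looks as though the dilution factor was applied twice, once by the software and again by your sheet, which explains why all four metals are exactly tenfold high.

1. Check that the export matches your screen notes and that the sheet then multiplies by ten.
2. Set the sheet's dilution factor to 1 for that run, keeping the original and a note of the correction.
3. Calculate one result by hand from the uncorrected concentration, then compare it with the limit.

Lead should now be about the same as in acetic acid. If the records leave any doubt, rerun a retained extract. Adding a "dilution already applied?" box to the sheet should stop it recurring.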